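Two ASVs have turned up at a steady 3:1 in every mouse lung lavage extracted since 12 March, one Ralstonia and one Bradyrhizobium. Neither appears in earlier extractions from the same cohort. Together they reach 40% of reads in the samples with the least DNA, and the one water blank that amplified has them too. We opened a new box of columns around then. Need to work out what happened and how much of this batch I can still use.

My best bet is contamination from the new columns. Both genera are familiar reagent contaminants, they dominate where DNA is scarcest, and the fixed ratio suggests one source. Buffers or water changed at the same time come next, followed by PCR reagents, especially if that blank never went through extraction.

I'll check lot numbers against 12 March, then run three or four blanks each through suspect columns and another lot, using the same buffers. Fresh buffer blanks and PCR-only controls will cover the alternatives. I'll compare them by 16S qPCR, sequence them even without bands, and replace whatever carries the signal.

Much of the batch should be usable. I'll remove both ASVs, then look for others that track them, using decontam's frequency method with DNA concentrations, since one blank is too few for prevalence testing. Samples with 16S copies roughly tenfold above the blanks and adequate remaining depth can stay. Intermediate ones get flagged, and those at blank level get reported as indistinguishable from background.

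Where lavage remains, I'll re-extract important samples with a tested lot, because repeating PCR won't clean contaminated DNA. I also need to check whether extraction date overlaps with treatment or time point, include batch in the model, and confirm that the conclusions hold without the flagged samples.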